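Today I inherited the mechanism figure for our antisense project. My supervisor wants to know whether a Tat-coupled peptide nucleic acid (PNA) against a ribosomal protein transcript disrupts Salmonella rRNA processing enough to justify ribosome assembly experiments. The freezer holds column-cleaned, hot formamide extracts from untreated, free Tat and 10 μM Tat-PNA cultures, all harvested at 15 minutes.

A rushed figure could report defective processing that was really an extraction artifact. Tat-PNA samples come out of hot formamide with strongly shifted 23S and 16S bands, even after columns. My free Tat lane would look normal and make the story convincing. Borrowing a KFF or RXR conjugate at 5 μM would mislead me equally.

I therefore need fresh cultures with each intact conjugate, adding scrambled Tat-PNA to the existing controls. Half of each will go through formamide. The rest gets 10 minutes in RNAprotect Bacteria, a cold spin, and 5 minutes at room temperature in pH 8.0 TE with 0.5 mg/mL lysozyme. Then I'll add 3.5 volumes of RLT and bring ethanol to 60%. Everything goes over miRNeasy columns so that the cleanup cannot explain a difference.

I'll load 80 ng per lane on a 6% polyacrylamide, 7 M urea gel. If both conjugates shift the bands only with formamide, that gives us no reason to pursue assembly. Bound conjugate might slow the RNA, but that is speculation, so I'll read the direction and size from my own gel.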